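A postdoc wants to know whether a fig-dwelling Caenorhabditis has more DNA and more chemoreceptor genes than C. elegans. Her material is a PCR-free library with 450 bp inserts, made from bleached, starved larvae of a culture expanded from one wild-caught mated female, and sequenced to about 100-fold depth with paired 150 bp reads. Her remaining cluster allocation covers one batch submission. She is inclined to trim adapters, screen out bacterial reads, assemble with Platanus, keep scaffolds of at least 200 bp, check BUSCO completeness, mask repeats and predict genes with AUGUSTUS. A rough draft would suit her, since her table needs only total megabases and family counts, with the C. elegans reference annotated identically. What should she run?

A larger assembly with more chemoreceptor models could reflect real expansion, but it is also what uncollapsed alleles produce. A mated wild female implies an outcrossing species and at least four founding haplotypes, and outcrossing Caenorhabditis can be extremely polymorphic. Platanus merges moderately divergent alleles, yet the most divergent may survive as separate scaffolds, which a 200 bp cutoff retains. The inbred C. elegans reference has no such inflation, so identical annotation does not make the comparison fair. The size of the error is uncertain, but it favours the very result being tested.

BUSCO duplication would give only a partial warning, because conserved genes may collapse properly while variable chemoreceptor regions stay split. Fragmentation could further turn one receptor into two models. Bacterial DNA is a smaller concern after bleaching, starvation and screening, and a PCR-free library at this depth should have ample, fairly even coverage.

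That evenness offers a way through. Two true paralogues each carry full read depth, whereas separately assembled alleles share one locus's depth between them. Collapsed repeats show excess depth. Weighting by coverage therefore corrects in both directions, without the risk of purging real duplicates by sequence similarity, and costs little beside assembly.

She should run her pipeline with a read-mapping step scripted into the same submission, taking single-copy depth from the full-depth peak of single-copy BUSCO genes. Genome size should be reported as total nonbacterial read bases divided by that depth. For family counts, each chemoreceptor model should be weighted by its relative depth and the fraction of a full-length receptor it covers, with the same length weighting applied to C. elegans. Only an excess that survives this correction belongs in her table as a difference between the species.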